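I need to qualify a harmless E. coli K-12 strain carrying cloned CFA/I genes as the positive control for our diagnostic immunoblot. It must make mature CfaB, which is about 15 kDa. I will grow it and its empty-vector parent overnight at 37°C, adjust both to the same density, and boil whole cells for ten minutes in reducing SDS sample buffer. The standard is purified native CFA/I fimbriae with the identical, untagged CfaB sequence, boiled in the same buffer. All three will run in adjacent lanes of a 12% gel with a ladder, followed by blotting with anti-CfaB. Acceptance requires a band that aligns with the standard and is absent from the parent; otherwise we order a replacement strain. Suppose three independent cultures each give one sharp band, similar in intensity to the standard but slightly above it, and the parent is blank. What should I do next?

A blank parent and the same band in three cultures make me fairly sure that the strain produces CfaB. The uncertainty is whether it is mature. There is no tag or sequence difference to add mass, boiling in reducing SDS should separate subunits from their partners, and similar intensities argue against a shift caused by overloading the antigen.

CfaB is made with a signal peptide that is removed on export across the inner membrane. Purified fimbriae contain the processed protein, whereas boiled whole cells also release anything that was never exported. An uncleaved precursor would be roughly 2 kDa heavier and would sit slightly above the standard, which would be a real failure. Still, overloaded export often gives both precursor and mature bands, and a single band would require processing to fail almost completely.

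The two samples also enter the gel in different company. The standard is nearly pure, while the strain's CfaB runs with a whole cell's proteins, salts and lipopolysaccharide. On a conventional 12% gel, a 15 kDa protein runs towards the front, where the short lipopolysaccharide of K-12 and detergent can disturb migration. Identical proteins could therefore land slightly apart, and would do so in every culture prepared at the same density. Repetition cannot distinguish this from a precursor, and rejecting the strain now could mean buying a replacement that shows the same offset.

Putting the standard in the same background would separate these explanations. If the lysate causes the shift, the standard will move up to match. If the proteins really differ, they will stay apart even within one lane.

I lean modestly towards a lysate effect, but not enough to qualify a diagnostic control. I will hold the order and run one more blot, adding standard mixed with parent lysate and standard mixed with the strain's lysate beside the original samples. If the spiked parent aligns with the strain and the other mixture gives one sharp band, I will accept it. A persistent offset or doublet means ordering the replacement.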